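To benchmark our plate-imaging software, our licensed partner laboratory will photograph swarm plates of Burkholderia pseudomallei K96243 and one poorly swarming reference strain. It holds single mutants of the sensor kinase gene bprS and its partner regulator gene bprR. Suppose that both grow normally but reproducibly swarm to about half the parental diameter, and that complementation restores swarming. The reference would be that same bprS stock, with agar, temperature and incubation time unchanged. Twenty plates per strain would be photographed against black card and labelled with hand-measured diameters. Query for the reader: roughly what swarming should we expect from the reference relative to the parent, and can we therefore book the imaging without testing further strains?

The forecast depends on whether the strain to be photographed differs from the strain already measured. It is the same bprS stock, held by the same laboratory and grown on the same agar at the same temperature for the same time. Losing a sensor kinase can have different consequences from losing its regulator or both partners, but no such extrapolation is being made here. The proposal repeats an established measurement.

Parent and mutant do have different histories, since constructing the mutant could have introduced a secondary mutation or disturbed a neighbouring gene. Restoration by complementation argues against either explaining the defect, and normal growth makes simple sickness unlikely. In any case, the software needs reliably smaller swarms, whatever their cause. Plate moisture can shift absolute diameters between batches, but the difference has already proved reproducible under these conditions, and each photograph will carry its own measurement. A plate that swarms somewhat more or less than expected remains a valid test image.

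A fault shared by both strains would have to lie in the photography or the labels. Thin swarm margins can be hard to see, and irregular outlines make hand measurement imperfect. However, black card is a sensible background for pale growth, and ordinary ruler error is small beside a twofold difference. Finding those margins is also part of what the software is being tested on. Twenty plates per strain is reasonable for this modest benchmark, and screening more strains would improve neither the images nor their labels.

Expect the bprS reference to swarm to about half the parental diameter, or roughly a quarter of the area if the swarms are round. I am confident in this because both stock and conditions are unchanged. Book the imaging as planned, without testing further strains.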